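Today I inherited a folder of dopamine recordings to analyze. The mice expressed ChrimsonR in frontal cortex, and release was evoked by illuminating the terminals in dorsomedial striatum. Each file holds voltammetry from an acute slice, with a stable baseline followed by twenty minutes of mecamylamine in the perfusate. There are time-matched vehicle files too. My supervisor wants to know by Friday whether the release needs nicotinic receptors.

Could drug delivery fool me here? It could with systemic dosing in a living mouse, where even 10 mg/kg can spare optogenetically evoked dopamine while suppressing sensory responses. In that case I would want infusion through an optofluid cannula.

But these are slices, and the perfusate already brings the antagonist straight to the recorded tissue. The ordinary wash-in analysis applies. I will calculate 100 × plateau peak in drug / baseline peak, average slices within each mouse, and compare with vehicle. A clearly larger drop under mecamylamine will support nicotinic dependence.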